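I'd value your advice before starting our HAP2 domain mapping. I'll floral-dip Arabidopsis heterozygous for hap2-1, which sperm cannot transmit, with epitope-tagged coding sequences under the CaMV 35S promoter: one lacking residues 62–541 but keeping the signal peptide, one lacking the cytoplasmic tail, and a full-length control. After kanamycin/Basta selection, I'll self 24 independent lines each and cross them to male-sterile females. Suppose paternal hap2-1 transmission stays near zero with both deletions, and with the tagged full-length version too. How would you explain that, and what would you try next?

HAP2 acts in the sperm cell membrane at gamete fusion, so a rescuing protein has to be made in the male germline of the pollen grain carrying the mutation. The 35S promoter is strong in most vegetative tissues, but it has little or no activity in Arabidopsis pollen, including the sperm cells.

So could these constructs simply be silent where you need them? If only a few lines failed, I'd blame insertion sites, and 24 lines would cover that. Here every line shares the unsuitable promoter, and the full-length control fails too. The most likely explanation is that none of the three proteins reaches useful levels in sperm. The result would tell you nothing about whether residues 62–541 or the tail are required. Kanamycin resistance only shows that the marker works, and a strong band from leaves wouldn't establish sperm expression either.

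The tag could also be interfering, which would likewise affect all three constructs, but you can't assess that until they are expressed in the right cells.

I'd rebuild before dipping, using the native HAP2 promoter, roughly 1.5 kb of upstream sequence. Include both tagged and untagged full-length versions to test the tag. Then choose single-locus lines and check for transcript in pollen and for tagged protein in the sperm cells, since a deletion can also destabilize or mislocalize a protein.

With an unlinked, hemizygous transgene and complete rescue, about a third of the progeny from your male-sterile females should inherit hap2-1, compared with essentially none without rescue. On selfing, resistance conferred by the hap2-1 marker should rise from 50% to about 67%.

Once the tagged full-length protein gives those numbers, a deletion that accumulates in the right place and still fails to rescue becomes good evidence that the missing region is needed.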